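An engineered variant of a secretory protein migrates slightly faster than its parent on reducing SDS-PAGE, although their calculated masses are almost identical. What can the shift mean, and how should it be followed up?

Most often, a small shift reflects the substitutions themselves, since changes in charge or hydrophobicity alter SDS binding and mobility without changing mass. In a secretory protein, however, it can also mean lost or altered glycosylation, a different signal peptide cleavage site, or proteolytic trimming.

Start by looking at where the changes lie. Those in or beside an N-glycosylation sequon make glycan loss the leading suspect, typically worth 2 to 3 kDa per site. Even an intact sequon can go unused if it closely follows the signal peptide and acidic residues are placed between them, though this varies, so check with the digest below. For changes near the signal peptide junction, also compare SignalP predictions, and check elsewhere for newly created basic protease sites.

Then run parent and variant side by side, with and without PNGase F, comparing medium with medium and lysate with lysate because glycans mature during secretion. If the bands converge, the difference lies in the N-glycans. If the gap remains, measure the intact masses of the reduced, deglycosylated proteins. The expected mass, allowing about 1 Da per removed glycan, indicates anomalous migration. A deficit suggests altered cleavage, which peptide mapping or N-terminal sequencing can locate. Without mass spectrometry, compare the two mature chains made in bacteria or by cell-free translation, where a persistent gap points to the substitutions.

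Anomalous migration needs no fix if secretion and activity are normal. If processing has changed, restore the residues around the affected site or move the substitution.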